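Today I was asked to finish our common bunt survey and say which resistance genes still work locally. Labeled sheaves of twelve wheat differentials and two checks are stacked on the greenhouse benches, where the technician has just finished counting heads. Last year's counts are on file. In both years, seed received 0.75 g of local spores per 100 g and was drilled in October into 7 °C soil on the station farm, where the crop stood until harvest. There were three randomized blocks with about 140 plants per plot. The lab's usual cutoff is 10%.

Before using the cutoff, I should think about how these plants were raised. It becomes misleading when inoculated seedlings get weeks of constant artificial cold and then grow indoors, because some resistances that work on farms give way under that treatment. Ours were drilled in October and stayed on the farm until ripe. They entered the greenhouse as cut sheaves, long after infection was settled. These are field data, so the usual reading applies and no extra comparison is needed.

First, I'll confirm that the technician counted a head as diseased even when only one spikelet was bunted.

Second, I'll work out 100 × bunted heads / total heads for each plot and average the three blocks for each line, keeping the years apart so that I can see whether a result repeats.

Third, I'll look at the checks. The resistant one should be nearly clean, and the susceptible one should reach about 50% or more. If it falls short in either year, low scores from that year could be escapes, and I won't rely on them.

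Fourth, I'll make the calls. A gene whose line is above 10% in both years is overcome. One whose line stays at or below 10% in both is effective and stays in the program.

Fifth, any line that sits near the boundary or changes sides between years goes into next autumn's plots for another look.

Finally, I'll write up the table with the origin of the spores. The conclusions cover this collection of common bunt, and say nothing about dwarf bunt or other districts. If the spores were pooled, a rare virulent race could have gone unnoticed, which deserves a sentence in the report.

I can do the calculations this afternoon and report the clear failures as overcome.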